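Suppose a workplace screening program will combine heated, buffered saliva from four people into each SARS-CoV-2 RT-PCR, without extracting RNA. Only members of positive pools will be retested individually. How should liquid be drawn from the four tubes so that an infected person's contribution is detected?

A pool receives whatever each tip collects, and stirring a source tube adds sediment. In individual heated, buffered salivas spiked with inactivated SARS-CoV-2, such mixing raises threshold cycles and loses some positives. This isn't established for pools from infected people, but one missed pool cancels four retests.

So rest each tube for at least five minutes and combine only supernatants. Results vary among labs, so compare pools made from mixed and settled portions of the same spiked salivas. Because settling prevents only some misses, swab anyone with suspected infection whose pool is negative.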